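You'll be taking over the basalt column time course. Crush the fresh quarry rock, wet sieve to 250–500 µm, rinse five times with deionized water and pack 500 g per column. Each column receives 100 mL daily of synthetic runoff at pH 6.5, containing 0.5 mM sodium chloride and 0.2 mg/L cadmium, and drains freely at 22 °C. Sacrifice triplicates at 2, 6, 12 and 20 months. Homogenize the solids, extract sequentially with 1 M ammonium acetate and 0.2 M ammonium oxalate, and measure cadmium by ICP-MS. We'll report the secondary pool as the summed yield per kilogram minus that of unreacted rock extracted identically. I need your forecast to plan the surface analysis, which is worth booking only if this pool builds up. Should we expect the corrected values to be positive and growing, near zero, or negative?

Let's begin with the subtraction, because it assumes that the rock's own extractable cadmium stays constant. Freshly crushed surfaces can be unusually reactive, and months of leaching may leave them yielding less than the unreacted reference. We could then subtract too much and get a negative value even while a secondary pool forms.

Can that error be large enough here? We add 0.02 mg of cadmium daily to 0.5 kg of rock, which comes to about 2.4 mg/kg by two months and 24 mg/kg by twenty. Basalt typically contains around 0.1 to 0.2 mg/kg in total, and only part of that is extractable. Even if the reference yielded all of it and the columns lost all of it, retaining about 8% of the input would cover the error at two months, and under 1% would at twenty. For ordinary basalt, that concern falls away.

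So we need to ask whether the cadmium stays. The grains are coarse and drain freely, but 100 mL is comparable to or less than the likely pore volume, and wet films remain between doses. At 0.5 mM, sodium competes weakly and chloride complexes little cadmium. Basalt dissolution should also raise the pH, favoring sorption. Released calcium and magnesium will compete, but are unlikely to prevent retention altogether.

Would we recover what is retained? Acetate removes exchangeable and some specifically sorbed cadmium, and oxalate dissolves poorly crystalline iron and aluminum phases, which covers the likely hosts. Homogenizing handles any concentration near the inlet.

That leaves continued growth as the least certain part, since the existing sites could fill early. Weathering should supply new ones, but we have not measured how quickly. Comparing inlet and effluent cadmium at each harvest would cheaply show whether uptake is continuing.

We should expect positive and growing values, probably reaching several mg/kg, with 24 mg/kg as the approximate ceiling and some flattening possible later. I am very confident of the sign and fairly confident of the growth. Let's plan the surface analysis for the later harvests, with that effluent comparison along the way.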